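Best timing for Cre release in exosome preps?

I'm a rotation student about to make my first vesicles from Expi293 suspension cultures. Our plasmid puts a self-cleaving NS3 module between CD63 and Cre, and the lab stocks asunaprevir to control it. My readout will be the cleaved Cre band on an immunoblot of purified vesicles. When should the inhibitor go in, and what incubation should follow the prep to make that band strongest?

Most people would keep the inhibitor in throughout culture, then purify the vesicles and warm them to start the cutting. With Cre in suspension 293 cells, that leaves nearly all the cargo attached to CD63. Vesicles made with no inhibitor do yield cleaved Cre, although some fusion remains. Neither sort releases appreciably more at 22 or 37°C, even after three days.

So keep asunaprevir out of your production culture, isolate the vesicles at 4°C, and skip the incubation. Blot them fresh or freeze them at −80°C.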